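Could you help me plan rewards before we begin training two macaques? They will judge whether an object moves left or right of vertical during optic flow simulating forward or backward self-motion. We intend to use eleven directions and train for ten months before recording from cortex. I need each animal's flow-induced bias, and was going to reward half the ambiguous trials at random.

Your main risk is losing measured bias before recording begins. In simulated learners with a criterion per context, random rewards conflict with perception and move the criteria, leaving a substantially smaller bias. Monkeys' measured illusions can diminish over weeks to months, likely through the same process.

First, interleave a neutral condition with stationary background dots. From the first exposure to flow, plot each context's bias relative to neutral, adjusting for settings such as speed and eccentricity. A monkey may never adopt separate criteria, so continue your schedule while the plot is flat with tight error bars.

If the bias drops, try this procedure first.

1. Fit all contexts together using Pr(right) = λ1 + (1 − λ1 − λ2)Φ((x − P − D)/S). Object direction is x, Φ is the cumulative normal, and D is one decision bias for all contexts. Each context has its own lapse rates λ1 and λ2, noise S and perceptual bias P. Fix neutral P at zero.

2. Choose moderately wide, informative priors, which steady the early estimates. You could center those for P on previous sessions' values, with standard deviations of 5–10 degrees.

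3. Hold boundaries at the prior means until all eleven directions have appeared in every context, then update after every trial.

4. Reward "right" when x is above the posterior mean of P and "left" when it is below. Keep D out of the boundary.

In simulation, this preserves a constant bias, but mistracks a drifting one when separate criteria learn at an animal-like pace. The fit also treats context-specific criteria as perception, so it cannot restore what learning has already masked. You will need an independent perceptual measure before assigning a cause to any drop.

Finally, assign the online and random rules to fresh, matched flow contexts, counterbalanced across your monkeys, for about 30 sessions. Move to the online rule if its bias holds while the randomly rewarded bias falls.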